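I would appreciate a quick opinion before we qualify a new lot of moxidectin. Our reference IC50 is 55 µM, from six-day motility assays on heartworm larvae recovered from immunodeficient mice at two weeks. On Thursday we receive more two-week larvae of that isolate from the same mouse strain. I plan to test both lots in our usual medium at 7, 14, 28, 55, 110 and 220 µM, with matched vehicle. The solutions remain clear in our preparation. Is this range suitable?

Yes, keep it. A series needs extending by two or three logs when its reference IC50 comes from cultured larvae, which are stunted and can be much more sensitive than host-reared ones. Your reference already comes from mouse-reared larvae of the same age and isolate, so centring on 55 µM is appropriate.

Divide the larvae randomly between lots and doses. For each lot, fit day-six percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C). Check that responses span 50%, then compare the IC50s, treating them as approximate if the curves do not level off.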